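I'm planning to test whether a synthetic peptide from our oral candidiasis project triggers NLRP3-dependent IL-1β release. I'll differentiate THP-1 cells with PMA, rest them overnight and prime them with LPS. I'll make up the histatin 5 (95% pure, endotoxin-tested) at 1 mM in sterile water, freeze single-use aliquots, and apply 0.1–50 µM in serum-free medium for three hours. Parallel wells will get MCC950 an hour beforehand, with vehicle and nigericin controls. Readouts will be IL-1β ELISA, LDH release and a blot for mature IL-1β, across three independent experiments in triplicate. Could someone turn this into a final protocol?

Your design should detect NLRP3-dependent release if histatin 5 causes it. The cells need pro-IL-1β and a working inflammasome, which the nigericin wells will confirm, and the peptide needs to reach them in solution. Histatin 5 is very hydrophilic, so a 1 mM aqueous stock should be fine, while single-use aliquots and a short serum-free exposure limit degradation. Endotoxin is an unlikely explanation for a positive result, given that the peptide is tested and the cells are already primed.

Lysis could spill pro-IL-1β and inflate the ELISA, but your blot and MCC950 wells will distinguish that from inflammasome processing. Your top dose adds 5% water, which the matched vehicle covers. Physiological salt weakens histatin 5's antifungal activity and might also limit its effect on macrophages. I can't say by how much, but lowering the salt could itself activate NLRP3, so I would keep normal medium and read any negative result as applying to those conditions.

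I would run it as you have designed it. Seed about 200,000 cells per well in 24-well plates, differentiate with 50 nM PMA for 48 hours, then wash and rest overnight. Prime with 100 ng/mL LPS for three hours, wash into serum-free medium, and add 1 µM MCC950 or its vehicle for one hour. Leaving that in place, add peptide at 0.1, 1, 5, 10, 25 and 50 µM for three hours, with equal water in every well. Give the positive controls 10 µM nigericin for the final hour, with and without MCC950. Clear the supernatants, measure LDH fresh against fully lysed wells, and use the remainder for ELISA and, after concentration, the blot. Average the triplicates and analyse the three experiments as your replicates. A dose-dependent rise in IL-1β with a 17 kDa band, both suppressed by MCC950, would support NLRP3 dependence.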